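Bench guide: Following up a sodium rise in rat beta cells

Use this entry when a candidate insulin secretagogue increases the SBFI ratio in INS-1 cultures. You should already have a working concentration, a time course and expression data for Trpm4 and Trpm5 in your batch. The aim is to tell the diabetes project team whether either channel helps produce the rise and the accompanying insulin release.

The customary inhibitor panel assumes that inhibitors leave resting fluorescence alone, which can be false. SBFI's spectrum overlaps with that of 9-phenanthrol. In gastric HGT-1 cells, nicotine depresses resting sodium, while 500 μM TPPO mimics 3 mM caffeine. TPPO plus caffeine gives about twice caffeine's signal, despite that response being largely TRPM5-dependent. Beta cells may differ.

1. Make separate Trpm4 and Trpm5 knockdowns your deciding test, since failed blockade cannot exclude involvement. Verify them by qPCR against mock and non-targeting transfections.
2. Plate six vehicle and six compound wells per group, on at least four occasions, to resolve small effects.
3. Compare 30-minute ratios (excitation 340/380 nm, emission 500 nm). Divide compound by vehicle and subtract one to correct each group's baseline. The fraction lost is 1 − knockdown response/control response.
4. Accept an inhibitor only at a dose that alone matches vehicle, because subtracting its effect may not uncover block.
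5. Confirm that sodium-free buffer eliminates the rise, to establish entry.
6. Assay insulin separately, since secretion may change less than sodium.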